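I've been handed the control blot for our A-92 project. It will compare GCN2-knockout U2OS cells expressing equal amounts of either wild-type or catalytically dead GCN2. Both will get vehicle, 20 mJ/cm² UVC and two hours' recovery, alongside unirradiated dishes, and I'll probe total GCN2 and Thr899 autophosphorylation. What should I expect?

I'm judging lost function from a signal that needn't be proportional to it, and a surviving fraction can keep such signals high. Brain tissue can stain nearly normally for a receptor's RNA despite many neurons lacking the receptor, probably because the others mask them.

With A-92, Thr899 can persist after eIF2α phosphorylation is blocked, possibly through leftover activity. Findings are mixed, so anyone dosing the drug should check, choosing the least that prevents the Ser51 rise without raising it in resting cells.

But masking needs something left over. My mutant cannot transfer phosphate, and the knockout supplies no native GCN2 to do it instead. I therefore expect a UV-induced Thr899 band with wild type and only background with the mutant, with similar total GCN2. I'll run the blot as planned and read it at face value.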